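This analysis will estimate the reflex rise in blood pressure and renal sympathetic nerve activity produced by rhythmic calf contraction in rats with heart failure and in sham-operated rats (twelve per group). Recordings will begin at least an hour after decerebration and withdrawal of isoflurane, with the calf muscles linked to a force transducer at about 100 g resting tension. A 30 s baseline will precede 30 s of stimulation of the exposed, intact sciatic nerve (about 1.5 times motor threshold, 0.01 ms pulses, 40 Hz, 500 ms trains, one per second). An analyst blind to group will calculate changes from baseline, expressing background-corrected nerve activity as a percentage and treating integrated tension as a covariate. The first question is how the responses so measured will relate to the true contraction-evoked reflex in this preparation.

The signal begins with current delivered to a mixed nerve, which could reach sensory fibres as well as motor axons. Direct excitation of group III and IV afferents would raise pressure and sympathetic activity without any need for contraction. However, these thin fibres generally require several to many times motor threshold, and very brief pulses favour large axons still further. At 1.5 times threshold and 0.01 ms, recruitment should be negligible. Some large proprioceptive afferents will fire, but they contribute little to the pressor response. Repeating the stimulation after neuromuscular blockade, with ventilation, would confirm this if the responses disappear.

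Contraction then activates muscle endings, whose signals pass through the cord and brainstem. Residual anaesthetic could suppress this transmission, but an hour without isoflurane should leave little, and decerebration removes cortical arousal and voluntary central command. Weaker contractions in heart failure would provide a smaller stimulus, which the tension measurement allows the analysis to address.

Finally, sympathetic output becomes a percentage. Background correction removes the noise floor, although a higher resting discharge in heart failure would make the same absolute rise a smaller percentage. This affects how the group comparison is worded, but it does not invalidate the relative change, and blood pressure provides a separate measure.

The measured responses should therefore fairly represent the true contraction-evoked reflex in both groups, without material inflation from direct afferent stimulation. They describe the combined mechanical and metabolic reflex over 30 seconds, with nerve activity expressed relative to each animal's baseline.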